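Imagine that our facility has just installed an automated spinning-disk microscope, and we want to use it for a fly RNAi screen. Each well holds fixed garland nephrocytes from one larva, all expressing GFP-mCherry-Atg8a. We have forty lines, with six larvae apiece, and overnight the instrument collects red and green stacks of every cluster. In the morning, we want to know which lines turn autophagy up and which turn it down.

Now, the software will offer to find vesicles and calculate a color ratio. Ask it for cell outlines instead. These cells seem to chew through the reporter so quickly that stimulating autophagy simply makes them darker. You don't get the big dots you know from fat body, and the leftover red is too patchy to trust. A better camera cannot recover protein that has been digested.

So pick an equivalent plane in each cell, take the average green intensity across it, and remove the background. Pool those values into one number per larva. Divide by the average for your neutral controls, with expression conditions and exposure held equal. Which way do you read it? Down means more autophagy, and up means less. It is only a relative index, so half the brightness doesn't mean twice the rate.

Not every group finds this pattern, so test it on your own plates. Tor knockdown wells ought to be dim, and Atg5 knockdown wells bright. Finally, retest your hits with plain GFP, because a cell that makes less protein also looks dark.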